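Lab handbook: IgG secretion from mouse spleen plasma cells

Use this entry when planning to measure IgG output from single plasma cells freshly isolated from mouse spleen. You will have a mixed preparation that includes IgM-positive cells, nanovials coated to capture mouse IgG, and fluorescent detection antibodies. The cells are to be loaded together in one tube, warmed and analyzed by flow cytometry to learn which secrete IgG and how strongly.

Loading on ice is customary, but with cultured human B cells it still leaves false IgG signal on non-secretors' nanovials. Soluble anti-IgG reduces that signal. Its benefit isn't established for fresh mouse cells, so check it.

1. Split one batch containing known non-secretors, which will reveal background.
2. Add soluble anti-mouse IgG to one half before loading, because captured IgG resists ordinary washing.
3. Load both on ice and rinse before warming, so blocker cannot compete for secretion.
4. Capture and stain identically for a fair comparison. Keep the blocker if non-secretors dim and the bright population stays bright.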